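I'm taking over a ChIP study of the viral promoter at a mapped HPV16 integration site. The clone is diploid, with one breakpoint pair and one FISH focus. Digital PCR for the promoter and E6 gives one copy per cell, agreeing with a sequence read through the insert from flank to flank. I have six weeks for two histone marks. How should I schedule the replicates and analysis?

I'll be attributing a signal collected from whole cells to one location, which is unsafe if identical sequence lies unmapped elsewhere. In multicopy HPV lines, a virus-only array can accompany the mapped one despite a single breakpoint pair and focus. Enrichment then averages over both.

That takes spare copies, though, and this clone has none. There is one promoter per cell, and the sequenced insert accounts for it, so there is nothing to divide among arrangements.

I'll grow three independent cultures in the first two weeks, run both marks with input and IgG controls in the next two, and leave the last two for analysis, assigning the promoter's enrichment directly to the mapped site.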